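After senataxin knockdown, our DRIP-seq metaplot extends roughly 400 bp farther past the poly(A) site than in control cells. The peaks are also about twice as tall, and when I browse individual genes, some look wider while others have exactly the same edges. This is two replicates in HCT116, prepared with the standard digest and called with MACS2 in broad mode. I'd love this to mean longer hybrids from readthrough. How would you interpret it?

I'd read this as more hybrid signal near gene ends, with no good evidence yet for longer hybrids. Restriction-based DRIP recovers whole fragments, often several kilobases long, so 400 bp is below its resolution. The explanations, likeliest first, are these:

- Taller peaks look wider because their shoulders clear the background and MACS2 threshold. Subtract background and scale each gene's profile to its own maximum. If the extension disappears, height explains it.
- A downstream fragment has gained signal at some genes. Overlay the cut sites and compare each downstream fragment with its poly(A) fragment. A ratio that rises in both replicates suggests redistribution, while unchanged edges probably just mark cut sites.
- A few strong genes or close neighbours are driving the average. Plot the median and exclude genes with another within about 10 kb.

Confirm the twofold gain by DRIP-qPCR with RNase H controls, since read-depth normalisation can't establish a global change.

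If the downstream shift survives, run three replicates of sonication-based, strand-specific DRIP or DRIPc-seq with a spike-in. For sharper DRIP edges, digest before sonication with mung bean nuclease, which cuts R-loop junctions while largely sparing hybrids (S1 can shift boundaries). Start at 5 U per 100 µl overnight at 37°C and check that known sites survive, since the dose may need adjusting for your DNA.

Test readthrough separately, starting with RT-qPCR on nascent RNA at about 0.5, 1 and 3 kb past the poly(A) site, normalised to the gene body. Even then, hybrids could simply be forming farther downstream. Showing that individual hybrids are longer takes a single-molecule method such as SMRF-seq.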